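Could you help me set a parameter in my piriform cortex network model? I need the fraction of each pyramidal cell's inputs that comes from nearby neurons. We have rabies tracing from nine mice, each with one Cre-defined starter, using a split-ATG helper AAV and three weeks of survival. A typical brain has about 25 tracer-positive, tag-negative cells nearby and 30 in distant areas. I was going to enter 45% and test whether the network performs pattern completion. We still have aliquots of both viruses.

Hold off on 45%, because your model could end up completing patterns with connections that do not exist. Split-ATG helpers can still express a little TVA without Cre, letting tracer directly into nearby cells that stain tag-negative. These could account for much of your 25.

Use those aliquots in several Cre-negative mice, keeping the doses, coordinates, sampling and three-week survival, since labelling builds with time. Confirm that distant areas are unlabelled, and count the local cells, B.

With L as your local non-starter count and D as your distant count, the corrected local fraction is (mean L − mean B)/(mean L − mean B + mean D). Leave D unchanged. Bootstrap mice from both groups and run the model across that interval, treating negative estimates as no detectable local input.

Then rerun it with the highest control count replacing mean B. If pattern completion disappears, your tracing does not securely support it. Publish the raw, control and corrected numbers, and vary the parameter further, because tracing captures a small, possibly biased sample of inputs.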